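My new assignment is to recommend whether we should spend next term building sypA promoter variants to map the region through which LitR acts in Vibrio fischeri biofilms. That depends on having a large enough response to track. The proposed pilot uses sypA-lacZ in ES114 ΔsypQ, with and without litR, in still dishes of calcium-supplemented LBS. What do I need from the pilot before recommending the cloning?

I need the size of the response in cells that actually make a biofilm. The proposed pair will not establish that. In this medium without shaking, deleting litR gives around double the reporter activity in ΔsypQ cells and hardly any gain when the locus is whole. I could spend a term mapping an effect that matters only in the mutant.

I also can't just trust a liquid sample from the intact strains. Their most active cells might be stuck in the film, or the double mutant might have a stress response that boosts transcription. Neither idea has been tested, and they favor opposite pairs. So I have to get the biofilm cells into the assay.

First, I'll grow wild type, ΔlitR, ΔsypQ and the double mutant with the reporter, plus a promoterless control, all in still dishes.

Second, I'll assay the customary aliquot from each.

Third, I'll lyse all that remains, including the film and whatever clings to the dish, and look under the microscope to make sure the cells are broken. This harvest isn't a proven fix, but it is where to start.

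Fourth, I'll assay those lysates, divide by protein, and calculate litR mutant over parent in each background, keeping aliquot and whole-dish ratios separate.

Leftover clumps or readings hugging the control mean I improve the assay and redo the pilot. If only the aliquots conflict, I'll suspect the measurement. If complete lysates conflict too, that argues for a biological difference without telling me what kind.

With matching whole-dish ratios, we can use the nonclumping pair to judge the response and do any mapping. With conflicting ones, I'll go by the intact whole-dish ratio and recommend the cloning only if that response is large enough for us to detect its loss.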